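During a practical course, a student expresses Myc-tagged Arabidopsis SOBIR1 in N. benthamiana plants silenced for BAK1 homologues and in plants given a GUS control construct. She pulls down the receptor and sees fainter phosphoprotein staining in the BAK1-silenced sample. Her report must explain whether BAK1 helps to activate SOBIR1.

Measure receptor abundance first, and add a dominant-negative test.

1. Why is faint staining inconclusive? Silencing BAK1 homologues can reduce SOBIR1 protein, and fewer molecules bind less stain.

2. Doesn't inactive SOBIR1 accumulate more? Kinase-dead SOBIR1 does, but losing a partner can have the opposite effect, because partners can support accumulation without catalysis.

3. Which comparison separates the explanations? She should co-express SOBIR1 with wild-type BAK1 or dominant-negative C408Y in unsilenced leaves, match receptor levels, and divide each receptor band's Pro-Q Diamond signal by its Sypro Ruby signal. A smaller quotient and less cell death with C408Y support a role in activation.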